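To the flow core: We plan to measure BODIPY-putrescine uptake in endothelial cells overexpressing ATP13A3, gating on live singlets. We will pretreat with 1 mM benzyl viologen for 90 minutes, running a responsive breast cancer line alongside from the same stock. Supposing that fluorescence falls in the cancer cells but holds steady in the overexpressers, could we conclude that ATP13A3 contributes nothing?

Reply: A spoiled stock is the obvious worry, but a response in the cancer cells would exclude it. The harder problem is that your positive control vouches for the drug in a different cell. An inhibitor can slow a pathway at a step that one cell type needs and another does without. If your endothelial cells bypass that step, you would dismiss ATP13A3 however hard it was pumping.

For your transporter this is only a suspicion, but its relative ATP13A4 gives grounds for it. Benzyl viologen inhibits native uptake in a breast cancer line while sparing uptake driven by overexpressed ATP13A4 in breast epithelial cells, possibly because it acts upstream of the pump. There, the competing substrate MGBG does reduce uptake.

Please add a 30-minute pretreatment with 10 µM MGBG, and test both drugs against vehicle in parental, wild-type and catalytically dead lines. If wild type far outshines the mutant, credit the transporter even if neither drug works.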